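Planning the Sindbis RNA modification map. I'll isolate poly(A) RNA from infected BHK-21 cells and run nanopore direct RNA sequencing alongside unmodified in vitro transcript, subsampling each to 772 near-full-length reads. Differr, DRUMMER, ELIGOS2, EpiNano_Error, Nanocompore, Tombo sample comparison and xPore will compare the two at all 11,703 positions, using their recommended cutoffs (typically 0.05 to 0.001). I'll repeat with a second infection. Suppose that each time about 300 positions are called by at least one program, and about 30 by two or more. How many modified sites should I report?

Before counting, consider what those cutoffs assume. These programs were largely developed on cellular RNA or synthetic standards, often comparing wild type with a writer knockout, where real sites are plentiful and motifs or independent maps help validate them. Their defaults only give a trustworthy list if the error model fits and true sites outnumber false ones. Your RNA may carry very few modifications, and at 772 reads, small departures from those models can become significant.

How large could the background be? Across 11,703 positions, an uncorrected cutoff of 0.05 gives about 585 chance calls, 0.01 gives 117, and 0.001 gives 12. Some programs correct for multiple testing or add effect-size filters, but just one or two poorly calibrated ones could supply all 300. Nothing in your design measures that rate.

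Agreement doesn't rescue the 30. The programs analyse the same reads, with several sharing basecalling errors and others sharing current measurements, so one fluctuation can trigger several. Adjacent calls may also be a single event, because the pore senses about five bases at once. Similar totals from a second infection are just what a steady false-positive rate would produce. Recurrence at the same positions is better evidence, but reusing the transcript reads, or a sequence difference between virus and template, can also produce it.

You can't report a number of modified sites yet, and many of the 300, possibly most of the 30, are likely to be background. Run the identical pipeline on two non-overlapping sets of 772 unmodified reads, ideally also from independently prepared and sequenced transcripts. Tighten each program's significance and effect-size cutoffs until that comparison is nearly empty, and check which program overlaps exceed their null counts. Then merge neighbouring calls, exclude sequence variants, and report those recurring in both infections as candidates, with an empirical false discovery rate. That could leave a handful or none, and naming a modification will need an independent assay.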